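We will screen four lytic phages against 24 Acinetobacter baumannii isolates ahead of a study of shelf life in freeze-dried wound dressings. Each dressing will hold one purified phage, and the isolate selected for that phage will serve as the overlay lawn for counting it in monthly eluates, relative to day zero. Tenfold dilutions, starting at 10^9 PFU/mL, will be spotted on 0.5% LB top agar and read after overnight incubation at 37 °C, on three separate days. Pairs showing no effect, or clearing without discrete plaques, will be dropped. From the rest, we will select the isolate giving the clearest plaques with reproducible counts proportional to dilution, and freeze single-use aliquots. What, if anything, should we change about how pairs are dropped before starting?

Begin with the job the selected isolate has to do. It must turn each surviving phage particle in an eluate into a countable plaque, month after month. You therefore need one dependable lawn per phage, and the dropping rule should be judged against that need.

The most tempting worry is clearing without discrete plaques. Concentrated phage can kill cells without reproducing, through damage on attachment or abortive infection, and material carried over from a lysate can also clear a spot. Distinguishing those causes would matter if you were studying resistance. Here, none of them gives you anything to count, so the pair is unsuitable whichever explanation holds.

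Could a good host be discarded because its plaques merge? That will happen in the strongest spots, but a ten microliter drop at your starting concentration holds ten million infectious particles, and six tenfold steps bring it to about ten. An ordinary dilution series therefore passes through the countable range.

A pair showing no effect might produce plaques in softer agar, with added calcium or at another temperature. Yet rescuing it gains you little if another isolate already works under your chosen conditions. Each phage also has a propagation host, which makes being left without any usable lawn unlikely.

What about an isolate that plaques less efficiently than that host? Because each count is divided by the day zero count on the same isolate, a constant efficiency cancels. Capsule variation in Acinetobacter could change that efficiency over time, but your three separate days test its consistency, and single-use frozen aliquots limit drift. With only one phage in each dressing, there is also no need for a lawn that distinguishes between phages.

I would change nothing about how pairs are dropped, and would start the screen as written. I am quite confident in that choice, because the pairs you discard are those that cannot provide the counts your shelf life study requires.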